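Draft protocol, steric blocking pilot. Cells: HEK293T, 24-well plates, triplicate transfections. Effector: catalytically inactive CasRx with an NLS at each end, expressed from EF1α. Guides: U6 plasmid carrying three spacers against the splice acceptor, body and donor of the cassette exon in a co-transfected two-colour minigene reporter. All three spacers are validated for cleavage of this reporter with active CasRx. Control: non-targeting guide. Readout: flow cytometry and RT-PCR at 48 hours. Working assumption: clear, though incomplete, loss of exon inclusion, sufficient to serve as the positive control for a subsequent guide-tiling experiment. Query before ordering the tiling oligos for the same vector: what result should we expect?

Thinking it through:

Cleavage validation shows that these spacers can find the reporter RNA, but blocking splicing requires occupancy on the nuclear precursor before the exon is committed. The two localisation signals put the effector in the right compartment, and covering the acceptor, body and donor together gives it several chances to interfere. Strong expression in HEK293T also favours occupancy.

I wonder whether inactivating CasRx prevents it from processing a three-spacer array. Guide maturation uses a different activity from the HEPN-mediated target cleavage, however, so the usual inactive mutant should still release individual guides. That concern falls away, as does the collateral RNA degradation that can distort fluorescence with the active enzyme.

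Could a colour shift arise without exon skipping? Binding might alter translation or transcript stability, and transfection differences could change brightness. The two-colour ratio and non-targeting control address much of this, while RT-PCR across the flanking exons shows directly whether the skipped product increases. Its shorter amplicon may amplify preferentially, but that affects the exact percentage more than the direction of change against the control. Could real skipping be hidden? Fluorescent protein made before the effector accumulates will linger, and some cells will receive too little guide. Co-transfection and a 48-hour readout should make these modest dilutions of the effect, with RNA probably showing the clearer response.

None of this gives me a specific reason to reject the working assumption. I expect, with fairly high confidence, a clear but incomplete fall in exon inclusion relative to the non-targeting guide, accompanied by the corresponding colour shift. I would not predict an exact percentage, and individual tiling guides will probably often be weaker than the three combined, which is acceptable for a positive control. I would run the pilot as drafted and go ahead with ordering the tiling oligos for the same vector.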